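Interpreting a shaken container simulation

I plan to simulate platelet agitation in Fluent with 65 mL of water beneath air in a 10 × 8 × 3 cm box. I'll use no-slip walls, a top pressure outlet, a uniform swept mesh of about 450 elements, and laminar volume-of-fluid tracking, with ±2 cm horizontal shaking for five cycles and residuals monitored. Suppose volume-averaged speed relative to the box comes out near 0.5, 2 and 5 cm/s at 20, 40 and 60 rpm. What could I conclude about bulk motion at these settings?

I'll start with where the water sits. Spreading 65 mL over 80 cm² gives a depth of about 8 mm. Dividing the 240 cm³ box into 450 similar elements also gives cells about 8 mm across, so the liquid is roughly one cell deep, or a few with flattened cells.

That makes the mesh part of the physics. The no-slip floor creates an oscillating boundary layer roughly 0.6–1 mm thick, which these cells cannot resolve. Surface tracking smears the interface over a cell or two, comparable to the entire depth, while the surface at 20 rpm should rise only about half a millimetre. Drag and wave motion could therefore be substantially wrong even with excellent residuals, which only show that the discretised equations were solved.

The air does something too. It occupies 73% of the box and can flow through the top outlet, so unless I weight speed by water fraction, I'm largely averaging air.

Then there is the start of shaking, which excites free sloshing. Along the 10 cm side, I estimate a natural frequency near 85 rpm and a decay time of several seconds or more. Five cycles last only 5–15 seconds, so the transient could remain important. A rough shallow-water calculation gives cycle-averaged speeds of 0.1, 1.3 and 7 cm/s. Your values have a plausible order of magnitude, but severalfold error at the slowest setting is credible.

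I would conclude only that bulk motion increases strongly with shaking rate, as expected when approaching resonance. I wouldn't trust 0.5, 2 and 5 cm/s, or their ratios, as physical values. I'd rerun with at least 10–20 cells through the water, finer near the floor and surface, and average over water only once successive cycles repeat. I'd then refine the mesh and time step until those speeds stop changing.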